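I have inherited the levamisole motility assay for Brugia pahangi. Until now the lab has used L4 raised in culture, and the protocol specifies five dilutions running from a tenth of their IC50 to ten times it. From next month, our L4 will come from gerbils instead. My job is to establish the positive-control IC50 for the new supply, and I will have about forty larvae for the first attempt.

What does our old IC50 describe? It describes worms that grew up in a dish. In heartworm, cultured L4 keep moving despite being stunted, and host-reared ones can be far less sensitive, by around two logs for moxidectin. If Brugia behaves similarly, our usual series could end before the response starts.

That evidence is thin and concerns another species, so I need to measure our own shift. I'll use vehicle plus 1, 10, 30, 100, 300 and 1,000 times the cultured IC50, dropping any dose that precipitates in complete medium. The vehicle will match the highest solvent level. I'll also run age-matched cultured larvae on their usual series and compare length and moulting.

I'll fit percentage immotile at concentration C as bottom + (top − bottom) × C/(IC50 + C), checking that responses straddle 50%. Without an upper plateau, the value is approximate. If nothing reaches 50%, I'll record the IC50 as above the highest usable dose, and we may need another positive control.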